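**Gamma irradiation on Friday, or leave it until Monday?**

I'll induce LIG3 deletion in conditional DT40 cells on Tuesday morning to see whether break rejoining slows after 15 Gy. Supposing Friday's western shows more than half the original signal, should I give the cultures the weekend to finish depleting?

A Monday result could pass off apoptotic DNA fragmentation as defective repair, since these cells start dying around day 4. Their extract ligation activity collapses by days 2 to 3, well before the band goes.

Labs don't all see this, so check Tuesday, Thursday and Friday extracts by both western and linear-plasmid joining, with diluted Tuesday extract and a ligase add-back. Allow overnight for dialysis. Expect a restorable loss of joining that outruns the band, which supports keeping Friday's data. Irradiate on Friday morning and finish sampling that evening.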